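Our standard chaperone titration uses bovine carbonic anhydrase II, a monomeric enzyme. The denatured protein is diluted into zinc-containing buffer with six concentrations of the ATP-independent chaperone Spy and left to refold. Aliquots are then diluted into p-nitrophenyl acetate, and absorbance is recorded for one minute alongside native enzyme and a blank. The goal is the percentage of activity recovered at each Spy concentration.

1. Use initial rates. They undercount refolding when chaperone carried into the assay delays the assembly of folded subunits, but carbonic anhydrase is active as a single chain and has no assembly step.
2. Fit the opening linear portion of each trace, because substrate is then essentially unchanged.
3. Subtract the blank slope from every rate, because the ester also hydrolyzes without enzyme.
4. Divide each corrected rate by that of an equal amount of native enzyme and multiply by 100. This puts all six recoveries on the same scale.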